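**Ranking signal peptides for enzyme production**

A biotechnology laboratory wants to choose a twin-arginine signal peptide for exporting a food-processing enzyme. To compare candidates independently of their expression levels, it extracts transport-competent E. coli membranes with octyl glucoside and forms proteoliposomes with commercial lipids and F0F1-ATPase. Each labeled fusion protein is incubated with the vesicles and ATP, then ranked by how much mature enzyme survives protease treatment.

A quick ranking would wrongly reject good signals, because even extracts of active membranes yield vesicles short of the essential glycolipid MPIase. Restore it first. Mix proteoliposomes 4:1, by phospholipid, with liposomes containing 25% each of purified MPIase and dioleoylglycerol, giving about 5% each. Freeze, thaw and sonicate three times, then extrude. Score all protected enzyme against input, including the precursor band, since signals may stay attached. Support comes from one laboratory and two substrates, so confirm the effect for your enzyme against vesicles given dioleoylglycerol alone.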